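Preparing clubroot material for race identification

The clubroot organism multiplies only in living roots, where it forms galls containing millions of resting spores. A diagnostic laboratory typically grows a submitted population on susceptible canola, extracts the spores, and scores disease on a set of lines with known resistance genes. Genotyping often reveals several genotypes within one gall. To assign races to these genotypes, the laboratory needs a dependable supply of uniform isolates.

The most practical starting unit is one infected plant cell. An individual spore seems the safer choice, but it seldom produces a gall. A cell supplies thousands and succeeds most of the time. Spore number is a poor guide to diversity here: a heavily mixed parent commonly gives isolates with almost no mixed SNP calls. The likely explanation, still unproven, is that a single genotype dominates each cell.

Cells are loosened from fresh, mature galls by 90 minutes of gentle digestion in protoplast buffer with 1% cellulase and 0.5% pectolyase. The operator selects one with an unbroken outline and no internal divisions, then washes it until no outside spores are visible. It is gently broken with beads in 100 µL of water, and the whole suspension goes onto three six-day-old susceptible seedlings.

Galls harvested five weeks later must be verified, since some isolates remain mixed and experience beyond Canadian strains in chamber-grown canola is lacking. Sequencing at 40× or more should show mixed calls at no more than about 1% of called SNPs. Several verified isolates per gall are then race-typed.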